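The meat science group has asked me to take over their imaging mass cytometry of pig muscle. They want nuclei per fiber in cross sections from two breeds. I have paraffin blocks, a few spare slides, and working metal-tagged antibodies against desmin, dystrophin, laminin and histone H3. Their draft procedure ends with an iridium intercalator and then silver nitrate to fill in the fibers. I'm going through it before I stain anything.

That final step worries me. Following iridium with silver nitrate can leave flakes of both metals, even with only 10 µM silver. A flake at a fiber's edge could become an extra nucleus in my count. Well-filled fibers wouldn't reassure me, and deleting the silver data wouldn't remove the false iridium. I'll stain without silver.

After the antibodies, I'll wash twice in Tris-buffered saline, give the intercalator ten minutes, and wash once more for five minutes. Then I'll dip the slides in doubly distilled water and let them dry overnight at room temperature.

Desmin, dystrophin and laminin should cover the fiber interiors, membranes and surrounding matrix. For each good channel I'll compute (intensity − low)/(high − low), with low and high at the 0.5th and 99.5th percentiles. Clipped between zero and one and averaged, they'll give my fiber image. I'll also confirm that iridium follows histone H3.

The flaking is a practical observation with no established mechanism or magnitude, so I can't assume that weaker silver or a chloride-free wash would prevent it.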